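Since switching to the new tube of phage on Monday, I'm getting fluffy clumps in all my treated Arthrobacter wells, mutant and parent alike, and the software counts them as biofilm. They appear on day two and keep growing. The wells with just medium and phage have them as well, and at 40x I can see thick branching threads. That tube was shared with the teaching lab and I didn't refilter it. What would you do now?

I'd stop using that tube, because it is almost certainly contaminated with mould. Thick branching threads that grow without Arthrobacter are very likely fungal hyphae.

1. Seal and autoclave the affected plates without opening them, and wipe down the incubator, imager and pipettes. Tell the teaching lab.
2. Exclude all wells given that phage since Monday, including early frames, and plan to repeat those experiments. Changing the software threshold won't undo the fungus's effect on the cultures.
3. Spot 10 µl each of the phage, medium and dilution buffer onto Sabouraud or potato dextrose agar, and keep them at 25 to 28 °C for five to seven days. If the medium or buffer also grows mould, replace it.
4. Restart from an unshared phage stock. If this is your only tube, spin it at about 5,000 g for 10 minutes, pass the supernatant through a 0.22 µm PES filter, then plaque purify and grow a fresh lysate. Filtering removes spores but leaves fungal metabolites, so I wouldn't assay the filtrate directly.
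5. Filter and titre the replacement, and check that wells of medium plus phage stay clear for the full assay length, at least three days.

Skip antifungals, which add another variable. Store the clean phage in single-use aliquots and give the teaching lab its own.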